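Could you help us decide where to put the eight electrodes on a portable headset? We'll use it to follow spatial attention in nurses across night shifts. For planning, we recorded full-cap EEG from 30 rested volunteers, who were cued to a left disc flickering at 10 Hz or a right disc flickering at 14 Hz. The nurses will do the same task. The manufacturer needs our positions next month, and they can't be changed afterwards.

A layout built around the strongest signals could record flicker beautifully and miss attention. Each disc's response peaks contralaterally, but its attention effect can be ipsilateral, and pooling cues before choosing peaks won't reveal that. How much sensitivity you would lose is unknown, so let your planning data decide.

First, compute evoked power, |mean(F)|², from the trials' Fourier coefficients at every electrode. Form each volunteer's attended minus unattended map for each disc.

Second, run a cluster permutation test over the full cap. Total the adjacent paired t-values that share a sign and reach p < .05. Compare their absolute totals against the maxima from at least 1,000 random sign reversals of whole participant maps, requiring p < .025 per disc.

Third, display the differences alongside both conditions. Confirm that any 10 Hz effect is spectrally narrow, since background alpha also favours the attended side.

Finally, place electrodes well inside the clusters, whichever hemisphere they occupy, because cluster edges are uncertain. Before ordering, repeat the selection leaving out each volunteer, and calculate that person's amplitude index, (attended − unattended)/(attended + unattended), for an uninflated estimate.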